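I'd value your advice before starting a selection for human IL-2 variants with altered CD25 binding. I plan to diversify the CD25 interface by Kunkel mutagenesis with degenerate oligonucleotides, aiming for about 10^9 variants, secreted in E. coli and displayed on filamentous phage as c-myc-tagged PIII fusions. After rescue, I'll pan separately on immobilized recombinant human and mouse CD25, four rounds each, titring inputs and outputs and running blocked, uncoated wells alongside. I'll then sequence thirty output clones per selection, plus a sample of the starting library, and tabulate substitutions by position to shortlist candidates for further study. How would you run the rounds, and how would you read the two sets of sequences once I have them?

I'll follow a variant from DNA to sequence count. Kunkel mutagenesis leaves some parental template, and wild-type IL-2 already binds both receptors, so it could crowd the outputs. I'd put stop codons in the template at the regions being replaced.

Next, the fusion must cross the inner membrane, form its disulfide, fold and join a phage. IL-2 is aggregation-prone and poorly secreted by E. coli, so much gets left behind or degraded, and in a phagemid system most particles will probably carry none. Changing exposed interface residues can relieve that bottleneck, making more particles capturable without improving affinity.

Is that enough to matter? As a rough illustration, threefold better display compounds to about eightyfold over four rounds. Such gains are plausible for this protein, whereas improving an already roughly 10 nM interaction is harder. Titres count bare and displaying phage alike, uncoated wells only reveal stickiness, and starting sequences only reveal construction bias. None would expose this advantage, which amplification then passes to the next round.

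I'd use roughly 10^11 to 10^12 phage and moderate washing first, then reduce the receptor coating and lengthen washes, adding soluble CD25 later to limit rebinding. I'd save every round, sequence round two as well, and run a parallel anti-c-myc selection to reveal display advantages.

I expect the most recurrent substitutions may well be secretion or folding improvements, alongside retention of essential contacts, so I wouldn't shortlist by frequency alone. Changes enriched on both receptors, especially if also enriched on anti-myc, are display candidates first. Species-specific changes are better leads for altered recognition, although thirty clones, some of them siblings, give only hints. I'd measure each candidate's display by anti-myc ELISA, compare binding to both receptors with wild type at matched myc signal, and confirm affinity with purified monomeric protein by SPR or BLI.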